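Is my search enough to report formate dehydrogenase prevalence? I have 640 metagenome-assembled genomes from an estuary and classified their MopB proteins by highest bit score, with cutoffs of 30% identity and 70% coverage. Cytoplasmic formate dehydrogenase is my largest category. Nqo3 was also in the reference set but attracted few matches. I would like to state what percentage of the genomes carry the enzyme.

Not yet. If many of your genomes encode complex I, that small Nqo3 category suggests their Nqo3/NuoG subunits have been filed under formate dehydrogenase. The proteins share a fold and iron-sulfur domains, and bit scores hardly register the loss of a metal ligand. Including Nqo3 references does not reliably separate them.

You need to read the ligand position in every hit, because high scorers can be wrong too. Translate complete genes from the DNA so that selenocysteine is not mistaken for a stop. Align them with known members of both families and locate the metal-binding column from a solved enzyme structure. Cysteine or selenocysteine passes, a clear absence fails, and missing or uncertain alignment stays unresolved. Cross-check against a phylogeny and the flanking genes.

Your percentage is 100 times the number of genomes with a passing sequence, divided by 640. Give it with and without unresolved cases, and rank the families again. Also state the share of hits rejected, since no established correction factor exists. Even the corrected percentage describes genetic potential only.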